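An unstained cavity in a fly's gland is easily recorded as an evolutionary loss of lipid. In some species, however, the gland wall keeps dye out, and puncturing it reveals the contents. Examining more flies only repeats the error, since each has the same wall.

Cell cultures separated by a porous insert can likewise show no lipid exchange, even though unfiltered donor medium transfers lipid. The pores may be too small for the carriers. In both cases, replication cannot expose an obstruction common to all the replicates.

**Worked case**

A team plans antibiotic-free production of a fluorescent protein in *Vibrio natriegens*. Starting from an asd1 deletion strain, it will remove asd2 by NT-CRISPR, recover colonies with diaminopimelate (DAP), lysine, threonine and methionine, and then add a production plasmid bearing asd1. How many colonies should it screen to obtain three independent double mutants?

Any such calculation assumes that an external supply reaches the place where it is needed. If entry is blocked, every attempt fails alike. DAP, which the mutants need for their walls, is the counterpart of the dye or lipid, and the bacterial envelope is that of the gland wall or insert. The ease of deleting one gene gives a misleading estimate, because the other still provides DAP. Even a large screen will probably find nothing.

In *V. natriegens*, external DAP apparently cannot substitute for synthesis. This rests on failed constructions, and weak import remains a conjecture. Since a living cell cannot be cut open, change the order of work. Introduce the production plasmid first, with asd1 expressed constitutively and free of the guide target and homology arms. Delete asd2 in three separate reactions on ordinary salted medium, selecting for both plasmids. Genotype a small batch from each by flanking PCR, confirm by sequencing, and use that yield to size the remaining screen.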